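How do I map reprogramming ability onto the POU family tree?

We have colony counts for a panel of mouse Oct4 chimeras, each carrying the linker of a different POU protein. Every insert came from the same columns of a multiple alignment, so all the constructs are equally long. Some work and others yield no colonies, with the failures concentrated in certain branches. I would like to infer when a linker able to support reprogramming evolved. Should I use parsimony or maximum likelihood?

**Best answer**

Either could end up reconstructing the history of the neighboring basic cluster. That cluster begins the homeodomain and varies in length among POU proteins. Fixed alignment columns can count the first residue of a longer cluster as linker, and related donors would share the error, producing a convincing branch pattern.

Before fitting anything, mark each parent's whole run of arginines and lysines. Anchor the runs at their starts and ends, with internal gaps in the shorter ones. Flag every chimera whose assembled run differs from Oct4's.

Remake those constructs using only the donor residues between the structural end of the upstream domain and the start of the donor's run. Follow them with Oct4's complete run, and accept unequal lengths. Assay old and new versions together with wild type, matching expression.

An apparent zero may become partial activity, which could move your inferred origin. This effect is known from only one paralog pair, so measure each case. Then use likelihood on the revised activities, and see whether the inference survives omitting donors whose results depend on the boundary.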